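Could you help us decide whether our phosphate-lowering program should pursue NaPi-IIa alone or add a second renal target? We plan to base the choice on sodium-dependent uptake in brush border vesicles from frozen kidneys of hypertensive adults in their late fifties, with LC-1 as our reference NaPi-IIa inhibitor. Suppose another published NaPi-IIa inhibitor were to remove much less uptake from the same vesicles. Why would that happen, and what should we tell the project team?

Expect that result if the other compound is NaPi-IIa-selective BAY-767. In this material, LC-1 inhibits about 20–40 percentage points more of the sodium-dependent uptake. It blocks NaPi-IIa, NaPi-IIb and NaPi-IIc, so your reference likely makes NaPi-IIa look more dominant than it is.

The excess probably comes from NaPi-IIb/c, given that the human brush border contains NaPi-IIc. However, neither compound dissolves beyond 100 µM, and BAY-767 might leave some NaPi-IIa working. Nobody has tested that possibility, which could explain much of the difference.

Here is my plan.

1. Make three aliquots of every preparation for vehicle, 100 µM BAY-767 and 100 µM LC-1, each with 1% DMSO. This pairing is the essential change, though its human estimates have yet to be compared with an independent NaPi-IIa measurement.

2. Run 10-second uptakes at 25°C and pH 7.4. Correct each result in 125 mM NaCl by subtracting its partner in 125 mM KCl.

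3. Divide the uptake lost with each compound by the corrected vehicle uptake and multiply by 100. If neither inhibits, troubleshoot the stocks and assay.

4. Present the LC-1 figure as estimated SLC34 activity overall. Present the BAY-767 figure as a floor for NaPi-IIa, conditional on selectivity at 100 µM. Show both even if they match, since matching proves neither complete nor selective block.

5. Record any excess as "additional LC-1-sensitive uptake". Finding it does not identify its source.

6. Before using it to justify another target, repeat the assay on vesicles from cells whose sole SLC34 transporter is human NaPi-IIa, subtracting background from non-expressing cells.

Tell the team that these numbers describe vesicle transport rather than reabsorption in patients. If both compounds block the cell vesicles equally and almost fully, leftover NaPi-IIa becomes less plausible, so bring the excess forward as presumed NaPi-IIb/c. Otherwise, leave it unassigned and keep it out of the case for a second target.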